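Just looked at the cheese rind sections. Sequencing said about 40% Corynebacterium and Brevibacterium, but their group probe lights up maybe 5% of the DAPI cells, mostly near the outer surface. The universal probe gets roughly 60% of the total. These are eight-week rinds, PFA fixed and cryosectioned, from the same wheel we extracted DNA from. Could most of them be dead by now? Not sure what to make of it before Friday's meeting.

Some could be dead, but my first bet is that the probes aren't getting in. Both genera have tough Gram-positive walls, most corynebacteria add mycolic acids, and PFA makes them harder to permeabilize. The 40% of cells missed by your universal probe could well include your missing population.

Before Friday, treat adjacent sections with 10 mg/ml lysozyme at 37°C for 0, 15, 30 and 60 minutes, then hybridize with both probes in different colors. Use coated slides so the sections stay on, and include a nonsense probe for background. If both counts rise, access was the problem. If little changes, follow lysozyme with achromopeptidase at 60 U/ml for 20 to 30 minutes, or fix fresh rind in 50% ethanol without PFA.

Next, check that the group probe matches your sequenced taxa and that the formamide concentration suits it, since these genera aren't close relatives. A rising universal count with an unchanged group count would point this way. PFA-fixed cultures of each genus make good controls.

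If those controls work and the rind cells stay dark, low ribosome content or death becomes more plausible. CARD-FISH can reveal ribosome-poor cells, while plating on salt-supplemented agar with an antifungal will show whether plenty remain alive, though probably not by Friday.

I wouldn't expect an exact match anyway. Read percentages reflect extraction bias, rRNA gene copy number and DNA from dead cells. These organisms also favor the oxygen-rich surface, so a scraping could be richer in them than a full section. Count over the depth you sampled for DNA.

For the meeting, I'd say that FISH detects the group near the surface, but with 40% of cells unlabeled, it can't yet establish abundance or viability.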